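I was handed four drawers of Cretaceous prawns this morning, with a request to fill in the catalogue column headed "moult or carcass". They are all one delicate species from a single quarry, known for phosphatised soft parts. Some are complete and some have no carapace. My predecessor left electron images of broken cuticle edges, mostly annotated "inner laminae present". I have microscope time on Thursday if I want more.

My first thought is to turn those annotations into "probable carcass". But that reasoning comes from thick-shelled lobsters, and a flimsy prawn can shed its shell with the inner laminae still there. Even "probable" would claim too much.

What I need is muscle. Do comparable prawns from these beds routinely have it? If they don't, emptiness is uninformative and many entries will stay open.

Assuming they do, I'll search each body under white light and 365 nm ultraviolet, entering "carcass" wherever I find muscle. Shell also luminesces, so glow won't settle it. On empty-looking bodies I'll record spectra from several spots of roughly one square millimetre through a 410 nm long-pass filter, scale each to its peak, and match them against the quarry's known tissues.

Well-exposed bodies showing only cuticle become "moult". A lost carapace strengthens that if sternum, limbs and pleon remain joined, provided the rock indicates calm water and rapid covering. Everything else gets "indeterminate", and I'll note my grounds throughout.

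Few prawn moults have been examined for lamination, so Thursday is best spent checking it against specimens I've already assigned.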